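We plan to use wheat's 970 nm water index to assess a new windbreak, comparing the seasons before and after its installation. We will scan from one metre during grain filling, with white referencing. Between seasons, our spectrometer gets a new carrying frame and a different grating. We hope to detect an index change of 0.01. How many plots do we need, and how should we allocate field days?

Your before and after will be measured with different hardware, while a usual power calculation counts only variation under fixed hardware. More sampling then narrows the interval around whatever bias is present. Something comparable happens in brain scan denoising, where resampling people from one randomly started run conceals shifts between runs large enough to reorder competing methods.

Your plots correspond to those people, and each grating to a run. A 2% change in the underlying reflectance ratio would match your target, imitating or cancelling a shelter benefit however many plots you scanned.

Because changing gratings can offset this index despite white referencing, schedule paired readings first. Before the upgrade, arrange to have both configurations view the same wet and dry canopies simultaneously, with matching geometry, panel and smoothing. Correct by the mean difference, or by Deming regression if it trends, and reserve another day for validation. Then include unsheltered control plots in both seasons, since weather alone can shift the index, and choose plot numbers so that sampling and calibration uncertainty together fall well below 0.01.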